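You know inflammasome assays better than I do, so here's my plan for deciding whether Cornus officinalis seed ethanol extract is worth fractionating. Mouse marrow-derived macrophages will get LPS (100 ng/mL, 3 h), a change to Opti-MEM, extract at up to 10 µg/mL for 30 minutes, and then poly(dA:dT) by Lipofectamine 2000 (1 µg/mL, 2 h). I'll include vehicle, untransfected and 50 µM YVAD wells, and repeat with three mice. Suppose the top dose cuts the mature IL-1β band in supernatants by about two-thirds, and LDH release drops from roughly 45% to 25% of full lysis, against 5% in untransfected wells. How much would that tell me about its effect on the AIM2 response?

Let me start with what the two readouts measure. Cytosolic poly(dA:dT) engages AIM2, which recruits ASC and activates caspase-1. Caspase-1 then cleaves both pro-IL-1β and gasdermin D, giving you mature cytokine in the supernatant and, as cells rupture, LDH. Inhibiting that pathway should lower both. Subtracting the 5% background, your lysis falls from 40 points to 20, so it is halved, which fits reasonably well with a two-thirds drop on a semiquantitative blot.

My first thought with a crude extract is whether it simply poisons the cells, since dying macrophages could make less mature IL-1β. But killing them should add to LDH release, and yours goes down. The extract is added after the medium change, so LDH from any cells killed during pretreatment would still be there to measure. Toxicity would have to disable much of the response within two and a half hours, at only 10 µg/mL, while leaving more membranes intact than vehicle does. That is a poor fit, and I wouldn't hold up the project over it.

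The timing helps too. The cells have had three hours of LPS before they see the extract, so pro-IL-1β has already accumulated, and AIM2-driven lysis needs little priming anyway. That places the effect in the triggering or execution of the response. YVAD should strongly reduce mature IL-1β, although it often protects less completely against lysis.

So, if the pattern holds across the three mice, you have good evidence that the extract partially suppresses the poly(dA:dT)-triggered AIM2 response, reducing both IL-1β release and pyroptosis. Which step it acts on, from DNA delivery through to caspase-1 activity, is a question for the active fractions. I would go ahead and fractionate, following both readouts.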